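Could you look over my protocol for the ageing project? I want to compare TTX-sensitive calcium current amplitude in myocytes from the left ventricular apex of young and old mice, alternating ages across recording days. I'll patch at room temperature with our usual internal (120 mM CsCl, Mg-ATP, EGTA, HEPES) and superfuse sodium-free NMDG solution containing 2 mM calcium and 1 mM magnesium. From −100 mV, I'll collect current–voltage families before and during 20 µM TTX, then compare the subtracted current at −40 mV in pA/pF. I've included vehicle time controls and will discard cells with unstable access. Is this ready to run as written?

The subtraction will contain whatever TTX blocks, so I need to know whether that is only calcium entry. A dose of 20 µM should block most cardiac sodium channels, and holding at −100 mV makes them largely available. L-type current is small at −40 mV and should cancel, with the vehicle controls covering rundown. Alternating ages handles day effects, and dividing by capacitance allows for hypertrophy.

Which ions can cross those sodium channels, though? External NMDG is effectively impermeant, and residual sodium should be minor after thorough superfusion. Inside, however, there is 120 mM cesium. Its permeability through sodium channels is low enough to ignore beside a normal sodium current, but calcium also permeates poorly, and cesium is sixty times more concentrated here. With none outside, its gradient favors outward flow at −40 mV.

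TTX would block that efflux along with the calcium influx, so the difference trace would be inward calcium current minus outward cesium current. A real calcium current could look small or absent, and an age difference could reflect a change in either component. Vehicle controls and stable access would not expose this, because both fluxes pass through the same drug-sensitive pore. The clue would be a subtracted current that reverses far below the calcium equilibrium potential and then turns outward.

I think cesium contamination is likely, although I am less sure how large it will be at −40 mV. Since calcium current amplitude is the endpoint, I would not run this quite as written. Replace the internal cesium with NMDG, including the base used for titration, keeping pH and osmolarity matched. Before using the old animals, compare the two internals in a few young cells, expecting the outward component to disappear and the inward current to grow. The rest of the protocol can stay.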